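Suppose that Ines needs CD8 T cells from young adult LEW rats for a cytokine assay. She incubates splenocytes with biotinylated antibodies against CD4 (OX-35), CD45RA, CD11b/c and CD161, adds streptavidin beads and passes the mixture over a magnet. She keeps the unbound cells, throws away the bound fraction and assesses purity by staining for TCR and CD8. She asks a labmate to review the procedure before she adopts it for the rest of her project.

The procedure is sound for her purpose. Anti-CD4 becomes a concern when a removal step is supposed to leave rat marginal zone B cells behind. Most of those cells carry surface CD4 in LEW spleen, many at T-cell brightness, so beads aimed at CD4 T cells would be expected to catch some of them too.

Ines, however, wants all the B cells gone. Her cocktail contains anti-CD45RA for that very reason, and everything on the magnet goes into the waste. A marginal zone B cell ends up where she intends whether it is captured through CD45RA, CD4 or both. Her purity stain is also appropriate, since it identifies the product as T cells by TCR before assigning them to the CD8 subset.

She needs no change to the cocktail and no additional control. She should keep the cells cold, stay within the capacity of the beads and record her usual purity and viability figures. She can then count the unbound cells and set up the cytokine assay.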